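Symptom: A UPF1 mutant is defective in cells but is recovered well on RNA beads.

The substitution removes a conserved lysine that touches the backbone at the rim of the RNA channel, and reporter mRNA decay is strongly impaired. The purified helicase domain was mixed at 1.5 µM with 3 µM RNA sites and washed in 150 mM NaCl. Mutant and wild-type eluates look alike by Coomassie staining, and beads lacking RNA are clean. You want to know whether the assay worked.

Likely cause: The assay probably worked. The other channel contacts can hold the RNA, and concentrations far above Kd mask weakened binding. This explanation is not firmly established and findings differ between laboratories, so confirm it as follows.

Diagnosis: Enter total protein P and sites R into f = [S − sqrt(S² − 4PR)]/(2P), with S = P + R + Kd. Here, moving from an assumed Kd of 15 nM to 150 nM only lowers the bound fraction from 99% to 92%. Multiply by exp(−koff × t) for dissociation rate koff and wash time t, assuming no rebinding. A long-lived complex must dissociate much faster to give a faint band, and 150 mM salt may not achieve that.

Action: Quantify eluates against inputs, then measure affinity by titrating protein against trace RNA in a gel shift. Investigate lost protein interactions as another source of the decay defect.

Exceptions: Expect greater losses with misfolding, marginal binding, small interfaces, or removal of buried, base-specific or several contacts.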